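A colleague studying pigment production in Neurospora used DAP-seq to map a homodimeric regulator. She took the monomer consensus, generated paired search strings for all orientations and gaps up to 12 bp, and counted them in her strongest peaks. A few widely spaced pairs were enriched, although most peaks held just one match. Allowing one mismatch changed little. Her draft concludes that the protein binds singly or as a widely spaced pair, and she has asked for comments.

The conclusion is premature, because some apparent single sites could be tight dimers. At gaps near 0–1 bp, one half can differ from the consensus far beyond one mismatch, hiding even the dominant dimeric site. She should derive unconstrained, full-length matrices from high-throughput SELEX with intact protein and long random inserts, then compare hits in peaks and shuffled peaks. Next, she should replace the informative bases in any altered half and look for a severalfold loss of matches. This behavior is documented in plant MYBs, so her fungal protein needs its own test.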